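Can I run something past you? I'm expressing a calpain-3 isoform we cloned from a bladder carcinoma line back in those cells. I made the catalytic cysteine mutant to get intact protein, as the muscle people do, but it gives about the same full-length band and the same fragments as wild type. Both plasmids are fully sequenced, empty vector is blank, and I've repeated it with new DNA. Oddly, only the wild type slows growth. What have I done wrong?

Probably nothing. The mutation only prevents cleavage by the protein's own active site and leaves the cleavage sites in place, so your fragments most likely arise another way. Muscle calpain-3 autolyses unusually fast, depending on its IS1 and IS2 insertions, and other isoforms can lack these, so check which exons yours has. With a splice variant in tumour cells, wild type and mutant can look alike on a blot and still act differently. The growth difference suggests that your wild type is active and that catalysis matters, which may be your most interesting result. Fragments alone can't tell you that, so confirm it by comparing cleavage of a substrate, such as coexpressed filamin C.

I'd consider these sources, in order:

1. Another protease cuts both proteins in the cells, though which one is uncertain. Calpain-1 and calpain-2 are good candidates, as is endogenous calpain-3, since you cloned it from this line. Your blank empty-vector lane doesn't exclude that if you're detecting a tag or native levels are low. Try 20 µM calpeptin for 6 to 16 hours, then knock down CAPNS1 to disable calpains 1 and 2. Separately, knock down CAPN3 through an untranslated region missing from your plasmid, since inhibitors are an unreliable test for calpain-3.

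2. Cleavage happens after lysis. Harvest directly into hot SDS buffer, or keep native extracts cold with 5 to 10 mM EDTA and fresh protease inhibitors.

3. The smaller bands come from internal translation starts or cryptic splicing. Blot for both ends of the protein, as internal starts give only C-terminal pieces. Then mutate the candidate methionine, or check the plasmid transcript by RT-PCR.

Do the hot SDS comparison first, with both constructs beside your usual lysates. If the fragments vanish, it's the extraction. If they remain, divide fragment signal by fragment plus full-length signal in each lane, since a partial drop in the mutant would suggest some autolysis too. Then move on to the inhibitor and knockdowns. Should nothing shift them, map the fragment ends by mass spectrometry, and if you simply need intact protein, try another host line or sequential purification using a tag at each end.

Meanwhile, keep the mutant as your control for the growth experiments. Compare it with wild type and empty vector at matched expression and times, ideally in inducible lines, and use EdU and annexin V to separate slower division from cell death. Collect floating cells separately, as those expressing wild type may detach and be lost with the medium.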